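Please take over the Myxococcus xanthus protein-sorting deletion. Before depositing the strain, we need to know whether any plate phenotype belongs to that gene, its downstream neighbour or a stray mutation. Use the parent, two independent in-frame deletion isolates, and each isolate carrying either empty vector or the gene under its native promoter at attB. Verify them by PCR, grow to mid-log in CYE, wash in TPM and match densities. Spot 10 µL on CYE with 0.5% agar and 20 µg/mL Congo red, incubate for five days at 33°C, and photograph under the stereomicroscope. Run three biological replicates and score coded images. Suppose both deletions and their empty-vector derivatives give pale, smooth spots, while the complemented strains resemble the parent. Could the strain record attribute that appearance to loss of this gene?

Three explanations are competing for this phenotype, and I can check what each predicts. If the deletion disturbed the downstream neighbour, supplying only the deleted gene at attB should leave that defect in place. An in-frame deletion already makes polarity unlikely, and although it could remove an internal promoter, rescue from a distant site argues strongly against that being the cause. A stray mutation is a reasonable worry in Myxococcus xanthus, where motility and polysaccharide variants arise readily. However, it would have to occur in both independent isolates and then be reversed in both complemented strains but neither empty-vector strain.

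Colour makes me think about switching between yellow and tan phases, which could produce pale spots without any change in dye binding. Again, switching would have no reason to follow the gene so faithfully across this set. Integration at attB can itself affect behaviour, but the empty-vector derivatives control for that. Expression there can also differ from expression at the native locus, which would matter mainly if rescue failed or overshot. Here the complemented strains resemble the parent.

Then there is the plate itself. Soft agar favours social motility, and Congo red binds extracellular material and can interfere with cohesion and spreading. After five days, appearance could therefore reflect a mixture of growth, movement, pigment and matrix production. That would complicate a claim that the protein directly controls exopolysaccharide synthesis, but the record would only attribute an appearance under stated conditions. Every strain meets the same dye at a matched starting density. The TPM wash should not trigger development, because the cells go straight back onto rich medium.

I would go ahead as planned. Given those results, the record can say that loss of this gene causes pale, smooth spots on CYE with 0.5% agar and Congo red after five days at 33°C. I am confident that the remaining risk from the neighbour or a stray mutation is small.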